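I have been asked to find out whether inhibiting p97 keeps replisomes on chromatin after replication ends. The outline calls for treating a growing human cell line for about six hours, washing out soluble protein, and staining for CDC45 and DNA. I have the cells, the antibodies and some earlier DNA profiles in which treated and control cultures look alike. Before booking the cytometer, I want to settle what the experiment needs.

CDC45 will be present on terminated replisomes that were never removed, but also on forks that never finished. I therefore need to know whether cells keep moving in the drug.

Those earlier profiles cannot tell me. Phase fractions reflect relative phase lengths, so if everything slows together, the histogram stays put. Hours of p97 inhibition appear to do just that. EdU given at the end would reveal weak synthesis, but not the distance covered. The essential thing is to mark cells before the drug goes in.

1. I will run a pilot to learn when vehicle cells finish S phase, probably around eight hours.
2. I will label parallel dishes with 10 µM EdU for 25 minutes and harvest one as time zero.
3. I will wash the rest, add inhibitor or vehicle, and collect at three hours, six hours and the time set by the pilot.
4. I will stain for EdU, DNA and phospho-histone H3.
5. For undivided EdU-positive cells, I will calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak), which starts near 0.5 and approaches 1. I will compare its rise between conditions and count labelled cells reaching 4N or returning to G1.
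6. I will compare mitotic fractions and give separate dishes a final EdU pulse. I expect the inhibitor to lower both readings.

My first check will be that the vehicle cohort moved. If the treated cohort keeps up and synthesis is normal, extra CDC45 in G2 supports failed unloading. If it falls behind, I may be seeing both stalled and terminated replisomes, even at equal DNA content. I would then deplete LRR1 or UBXN7, which should cause retention without reducing EdU incorporation.

I must also inspect my G2 gate, since the drug can dim CENPF and yield smaller G2 nuclei. Arrest outside S phase is inferred from markers, so I will rely on what I measure in this line at this dose.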